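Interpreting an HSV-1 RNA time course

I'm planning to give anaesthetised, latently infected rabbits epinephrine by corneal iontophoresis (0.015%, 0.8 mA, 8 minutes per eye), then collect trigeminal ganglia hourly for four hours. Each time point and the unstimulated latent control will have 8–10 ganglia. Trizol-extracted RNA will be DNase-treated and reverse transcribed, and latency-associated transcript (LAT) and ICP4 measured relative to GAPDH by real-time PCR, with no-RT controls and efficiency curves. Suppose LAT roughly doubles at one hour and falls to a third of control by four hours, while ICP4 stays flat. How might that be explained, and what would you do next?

ICP4 stays flat against the same GAPDH denominator, which is informative. For an epinephrine effect on GAPDH to explain LAT, this abundant, fairly stable message would have to halve and then rise sixfold within three hours, with ICP4 matching it exactly. That is implausible, so I would accept the LAT changes.

They suggest a brief burst of LAT transcription or processing, followed by reduced synthesis and faster decay, before any detectable ICP4 induction. Next, I would assay the primary transcript and stable intron separately, and measure RNA polymerase II occupancy at LAT to distinguish shutdown from degradation. Extend sampling to 24–48 hours, with later tear swabs, to see whether reactivation follows.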